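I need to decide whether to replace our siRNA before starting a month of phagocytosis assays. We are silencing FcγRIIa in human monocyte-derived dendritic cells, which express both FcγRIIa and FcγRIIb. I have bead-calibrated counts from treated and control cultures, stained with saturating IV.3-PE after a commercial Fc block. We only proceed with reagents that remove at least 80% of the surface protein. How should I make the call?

Your cells also carry FcγRIIb, which saturating IV.3 can bind despite Fc block, so good silencing could look incomplete. Keep your Fc block if it preserves detection, but restain cold, giving every treated and control tube unlabeled aglycosylated 2B6 at 10 µg/mL for about 15 minutes. Add IV.3 without washing. Calculate knockdown as 1 − treated/control from these background-subtracted counts. Not all labs see the same cross-reactivity, so check with blood cells: 2B6 should nearly erase B cell staining and leave monocytes alone.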